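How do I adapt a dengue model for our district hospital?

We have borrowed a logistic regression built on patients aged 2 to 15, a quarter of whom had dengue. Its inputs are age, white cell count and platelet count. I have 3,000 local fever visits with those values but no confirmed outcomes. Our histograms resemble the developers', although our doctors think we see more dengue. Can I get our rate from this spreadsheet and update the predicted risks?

You will need some confirmed diagnoses. Expectation-maximisation (EM) and confusion-matrix inversion offer a rate without them, but both require cases and non-cases each to have the same predictor distributions at both hospitals. Similar histograms cannot establish that. Small departures get amplified: if cases score 0.25 higher than non-cases on average, an unrelated drift of 0.02 looks like eight percentage points of prevalence. Averaging the raw predictions can be less biased, but it is drawn towards the training rate and can also be far out.

1. Keep to ages 2 to 15. Outside that range the model may rank patients poorly, which no prevalence correction fixes.

2. Measure the local prevalence π. This is the step that matters most. Use recent laboratory records if they represent all eligible fever visits, or else test consecutive eligible children regardless of score. For a 95% margin d, you need n = 3.84π(1 − π)/d². Planning with π = 0.5 and d = 0.05 gives 384 children.

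3. Until results arrive, regard the risks as uncalibrated and their mean as a rough guess. See whether decisions change across plausible prevalences. EM belongs only in that sensitivity analysis, and a narrow bootstrap interval will not rule out its bias.

4. Convert each prediction p to q with logit(q) = logit(p) + logit(π) − logit(0.25), where logit(x) = ln[x/(1 − x)].

5. Compare calibration plots and deviance before and after conversion, ideally in confirmed patients you set aside. Even the correct prevalence sometimes makes the fit worse. If calibration is still poor, regress diagnosis on logit(p) with a new logistic intercept and slope, or retrain.

6. Pick your cutoff from local sensitivity and specificity, since the developers' cutoff may balance them badly.

Allow for sampling error in π and remeasure it as seasons change. Experience here rests mainly on simple Southeast Asian dengue models, so let step 5 tell you how well it carries over.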